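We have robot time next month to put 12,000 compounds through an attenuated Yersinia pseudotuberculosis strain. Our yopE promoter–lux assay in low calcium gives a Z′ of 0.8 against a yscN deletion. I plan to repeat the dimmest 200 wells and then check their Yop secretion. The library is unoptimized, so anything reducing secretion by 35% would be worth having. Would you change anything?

Yes, make secretion your primary readout for all 12,000. Light falls through feedback that apparently needs about 70% inhibition, so a 35% inhibitor may stay fully bright. Taking more wells is unlikely to rescue it, and your Z′ validates only complete blockade.

Assay a YopM–β-lactamase fusion in supernatants with nitrocefin. From density-adjusted absorbances, calculate 1 − (treated − null)/(vehicle − null). Advance reproducible inhibition above noise regardless of luminescence, excluding toxicity and β-lactamase inhibition.

The 70% estimate has little data behind it, so check yours by titrating a partial inhibitor against both light and gels.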